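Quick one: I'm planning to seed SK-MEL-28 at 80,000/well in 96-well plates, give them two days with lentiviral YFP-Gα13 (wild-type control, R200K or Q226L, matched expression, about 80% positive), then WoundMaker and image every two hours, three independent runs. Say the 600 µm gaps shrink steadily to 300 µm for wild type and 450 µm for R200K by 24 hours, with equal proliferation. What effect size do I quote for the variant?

What the images track is how far the cell edges advance, so we work with distance closed. Wild type closes 300 µm in 24 hours, and R200K closes 150 µm. If the variant did nothing beyond wild type, both gaps should end near 300 µm. Proliferation is equal, and the steady closure argues against a temporary lag after wounding.

Could lentivirus or extra tagged Gα13 shift our baseline? It could, but both groups share the delivery, tag and expression level. To create this difference, those effects would have to halve closure in only one group, and we have no reason to expect that. Wild type is the right comparator for the substitution, even if it differs from untransduced cells.

The roughly 20% of YFP-negative cells also help fill the gap. Their share is the same in both groups, so they would tend to soften a real difference and would not create one. We should simply describe the result as applying to these cultures, without correcting it to 100% positivity.

We can quote a 50% reduction in wound closure rate for R200K relative to wild type, a ratio of 0.5, with a confidence interval from the three runs. The gap closes at 6.25 versus 12.5 µm per hour, equivalent to 25% versus 50% closure at 24 hours, a difference of 25 percentage points.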